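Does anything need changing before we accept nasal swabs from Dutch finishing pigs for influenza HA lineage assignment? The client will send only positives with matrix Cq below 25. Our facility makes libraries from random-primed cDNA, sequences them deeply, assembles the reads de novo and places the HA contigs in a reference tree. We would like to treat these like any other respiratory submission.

Your normal workflow suits this job. The thing to ask about European pig swabs is how the HA sequence gets amplified. When a laboratory uses universal HA RT-PCR followed by Sanger sequencing, it can lose most of its samples, strong positives among them, because at least one such primer set performs badly on this material. That laboratory should start with the pan-HA-SIV pool of lineage-specific pairs and the cycling that goes with it.

You make your cDNA with random primers, however. Nothing in your preparation requires a universal HA primer to work, so there is no step for the pool to replace. It would also give you only a short stretch across the cleavage site, whereas your assemblies can cover much more of the segment.

Carry your usual extraction blank and positive control, and apply your usual depth and coverage thresholds. Make sure the tree includes European swine references for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Then accept the swabs and put them through the pipeline as it stands.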